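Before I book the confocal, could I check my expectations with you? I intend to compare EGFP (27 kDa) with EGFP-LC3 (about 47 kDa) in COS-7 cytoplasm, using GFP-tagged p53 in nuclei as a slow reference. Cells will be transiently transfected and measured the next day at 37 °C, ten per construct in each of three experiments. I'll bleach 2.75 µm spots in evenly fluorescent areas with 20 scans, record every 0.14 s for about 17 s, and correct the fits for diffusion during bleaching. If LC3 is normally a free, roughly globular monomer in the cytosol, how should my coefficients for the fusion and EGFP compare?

For a free globular protein, diffusion scales with the inverse cube root of mass, so your starting prediction is (27/47)^(1/3), or about 0.83. The question is whether the fusion is still in that state when you measure it.

A newly made EGFP-LC3 molecule is clipped by ATG4 and then stays soluble unless it is recruited for lipidation. Its cell has experienced transfection, a night of overexpression and a transfer to the microscope, any of which can stimulate some autophagy. To lower the apparent coefficient substantially, though, a sizeable share of the molecules in your spot would have to be bound. A day after transfection, in fed cells at 37 °C, the lipidated minority should lie mostly in the puncta you are avoiding. Keeping the cells in buffered complete medium, so that they do not starve during the session, should leave this effect small.

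During the bleach itself, the molecule is moving quickly. At roughly 25 µm²/s, it leaves a spot this size in a few tens of milliseconds, faster than either your bleach or your frame interval. Using the nominal spot size would therefore underestimate both coefficients and could distort their ratio. However, that same movement spreads the bleached region over several micrometres, and this broader region refills over a few tenths of a second or longer. Your correction accounts for this, provided it uses the measured first post-bleach profile. You will have few points on the early rise, which limits precision, but both proteins face similar conditions and 17 s is ample for the plateau.

If LC3 is a free, roughly globular monomer, expect the fusion's coefficient to be about 0.8 times that of EGFP, for example 20 to 21 µm²/s against 25, with both almost fully mobile and p53 much slower. The linked two-domain shape might lower the ratio slightly, but a value near 0.5 would suggest complexes or transient binding.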